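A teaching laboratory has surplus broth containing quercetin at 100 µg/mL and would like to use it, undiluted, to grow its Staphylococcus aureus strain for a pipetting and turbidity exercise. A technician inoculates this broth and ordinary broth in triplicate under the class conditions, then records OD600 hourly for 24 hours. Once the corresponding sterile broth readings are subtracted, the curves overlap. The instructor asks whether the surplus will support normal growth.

Question 1: When can growth at one flavonol concentration mislead?

Answer: It misleads when used to infer what happens at other concentrations. With some flavonols, S. aureus grows again at only two to four times the minimum inhibitory concentration (MIC). Anyone searching for activity should therefore examine every well of a twofold series covering roughly 8–512 µg/mL.

Question 2: Does the instructor need that series?

Answer: No. The broth will be used undiluted, so the concentration tested is exactly the one the cells will meet. Inhibition at a lower concentration would have no bearing on the exercise. Comparing the blank-corrected curves answers the question directly, and their overlap also excludes an appreciable early delay. The class can use the broth.

Question 3: What should the technician record?

Answer: The record should say "no inhibition at 100 µg/mL over 24 hours; MIC not determined." Quercetin's reported activity varies considerably from one laboratory to another, so anyone using a different strain or broth should repeat this simple comparison first.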